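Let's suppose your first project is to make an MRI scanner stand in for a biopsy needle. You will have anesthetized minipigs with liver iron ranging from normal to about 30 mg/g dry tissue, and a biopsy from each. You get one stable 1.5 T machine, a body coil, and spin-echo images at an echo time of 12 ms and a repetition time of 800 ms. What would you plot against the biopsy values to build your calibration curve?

Most of you would reach for liver divided by muscle, since that cancels the arbitrary units. But in these animals, at this echo time and iron level, the ratio fits worse than liver alone at repetition times from 300 to 1000 ms. We can say that for at least one such scanner. You give up a few hundredths of R² at your setting, and about 0.2 at 300 ms. Perhaps muscle adds noise, or perhaps it changes with growth or position; the reason isn't settled. At 1200 ms the ratio is slightly better, and there you would keep it.

So draw a square, 10 mm on a side, in smooth liver away from vessels, and regress the natural log of biopsy iron on its mean. Keep the coil and gain unchanged, and watch a phantom.

Then challenge your choice across sessions. Hide one pig at a time and predict it with each measure. The ratio gets the job if it ties or wins, or if both tissues wander together. Short of that, put plain liver signal on your horizontal axis.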